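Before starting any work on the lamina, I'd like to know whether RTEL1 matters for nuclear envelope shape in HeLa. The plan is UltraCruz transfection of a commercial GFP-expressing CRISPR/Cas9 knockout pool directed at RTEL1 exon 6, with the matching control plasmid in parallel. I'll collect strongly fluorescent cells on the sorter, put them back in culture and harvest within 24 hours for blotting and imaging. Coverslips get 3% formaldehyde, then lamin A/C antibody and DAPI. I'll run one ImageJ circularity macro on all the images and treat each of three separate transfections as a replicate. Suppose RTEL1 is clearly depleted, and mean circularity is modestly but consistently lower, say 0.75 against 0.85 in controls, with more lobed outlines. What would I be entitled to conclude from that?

Circularity responds to the area and perimeter of a segmented outline, so it falls with lobing, elongation or a ragged threshold. Recently sorted cells may be incompletely spread, and weaker lamin staining could roughen a mask. However, both arms undergo the same sorting and replating, and visible lobes argue against a purely numerical artefact. Agreement with the DAPI outlines would settle that point.

The more serious question is what would appear if RTEL1 had no bearing on shape. The matching control usually carries a non-targeting guide, so it reproduces transfection and Cas9 expression without DNA cutting. Breaks at off-target sites, or at RTEL1 itself, can cause arrest, bridges and abnormal nuclei after mitosis. Repeating the transfection would reproduce those effects too.

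Their likely size matters, though. If a badly deformed nucleus scores roughly 0.55, moving the mean from 0.85 to 0.75 requires about an extra third of the population to be that abnormal. Cutting at a few sites would more plausibly produce gross mitotic defects in a small minority over this short experiment. Off-target disruption of another gene controlling shape would have to be both efficient and rapid, and there is no prolonged culture or cloning to enrich a rare event. Cutting could contribute, but it is a less likely explanation of the whole shift than the confirmed depletion of the intended protein.

The result would support the working conclusion that acute RTEL1 loss makes HeLa nuclei less regular and more lobed, which is enough to justify starting the lamina work. It would not show that RTEL1 acts directly on the lamina, since replication stress, altered cell-cycle distribution or faulty segregation following its loss could produce the change. Rescue with guide-resistant RTEL1, or comparison with a guide cutting a neutral locus, would secure the attribution before publication.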